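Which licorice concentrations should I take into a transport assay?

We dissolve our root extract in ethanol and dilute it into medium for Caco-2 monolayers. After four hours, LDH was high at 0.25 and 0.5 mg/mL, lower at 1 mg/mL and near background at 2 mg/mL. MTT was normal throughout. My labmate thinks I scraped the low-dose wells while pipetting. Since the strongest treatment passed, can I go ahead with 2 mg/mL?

None of those concentrations is cleared yet. The leakage may be real: harmful constituents can precipitate as more ethanolic extract enters aqueous medium, so the largest nominal dose need not deliver the largest exposure. A normal four-hour MTT result does not overrule leaking membranes.

Since your lowest dose failed, repeat with twofold steps from 2 down to about 0.03 mg/mL, matching ethanol in every well and using your transport incubation time. Express LDH as 100 × (sample − vehicle) / (fully lysed − vehicle). Find the lowest concentration above your limit, conventionally 10%, and choose only among tested doses beneath it.

Prepare the same mixtures without cells and measure absorbance at 370 nm on either side of a brief, low-speed centrifugation. A rise in 100 × (before − after) / before across the series points to precipitation. Dosing with the supernatant would not make the low LDH reading trustworthy.

Precipitation is a plausible but unproven cause of such curves. The extract might also inhibit LDH, so compare lysate with and without it. Finally, verify leakage in the transport wells themselves.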